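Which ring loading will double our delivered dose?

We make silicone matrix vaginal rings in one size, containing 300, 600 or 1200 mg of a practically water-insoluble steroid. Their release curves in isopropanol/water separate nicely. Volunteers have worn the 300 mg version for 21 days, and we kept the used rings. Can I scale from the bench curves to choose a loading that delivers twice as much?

Assay residual drug in worn rings at two loadings before scaling anything. The vagina's scant fluid can apparently saturate despite ongoing absorption, so extra loading may add almost nothing, whatever isopropanol/water shows. Test in aqueous medium too, where overlapping curves warn of this ceiling.

For each loading separately, fit the sink curve P(t), then solve P(21/(1 + γ)) = loading − mean residual for its slowing factor γ, with time in days. One shared factor would hide a plateau. Evidence for saturation is indirect, so let the second worn loading decide.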